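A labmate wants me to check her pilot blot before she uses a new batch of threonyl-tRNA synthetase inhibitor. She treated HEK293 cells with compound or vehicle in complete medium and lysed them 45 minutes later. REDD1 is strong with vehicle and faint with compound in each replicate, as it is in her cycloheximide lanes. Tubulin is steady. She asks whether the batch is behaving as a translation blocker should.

I need to decide whether REDD1 is a fair witness here. It becomes unreliable when a synthetase has been depleted for days and someone takes a normal band as proof of normal translation. Abundance reflects production divided by the degradation constant, and over that span both can shift. In that setting I would want metabolic labeling, followed by inhibitor treatment of matching strength and length if synthesis had dropped.

Her cells were lysed at 45 minutes. They have had no days of adaptation, and a short-lived protein should simply drain away once its production stops. That is what the blot shows. The cycloheximide lanes confirm that REDD1 responds to a block in these cells within this window, and tubulin, being long-lived, serves as a sensible loading reference.

So I'll read it the usual way. I'll quantify REDD1 relative to tubulin on an unsaturated exposure and express each treatment against its vehicle. Then I'll tell her that the batch gives the response expected of an acute translation block, and she can go ahead. Her yes-or-no question needs no further experiment.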